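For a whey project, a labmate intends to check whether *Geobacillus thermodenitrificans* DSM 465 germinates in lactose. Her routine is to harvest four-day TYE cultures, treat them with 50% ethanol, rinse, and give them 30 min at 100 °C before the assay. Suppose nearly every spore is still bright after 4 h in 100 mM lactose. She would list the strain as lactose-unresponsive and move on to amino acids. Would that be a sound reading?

It would not, because her preparation produces that result in a strain that does respond. DSM 465 spores are activated by ethanol alone or by heat alone, but ethanol followed by heat essentially abolishes their germination in lactose and glucose. She is counting the ethanol only as a cleanup, when it is also an activation. More replicates of the same routine would repeat the misleading answer, and a glucose control would fail along with it.

Her four-day harvest is fine, provided the cultures grow at 55 °C and 250 rpm. She should wash the pellet once in water, give it 1 h in 50% ethanol at 25 °C, and finish with four water washes and no Tween. Any stock already made that way and never heated is ready to use. She can expect clear germination, though not necessarily of every spore.

My recommendation is to withhold the negative entry and assay three unheated preparations in lactose for 4 h at 55 °C, scoring 100–150 spores from each and counting dark and grey ones as germinated.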